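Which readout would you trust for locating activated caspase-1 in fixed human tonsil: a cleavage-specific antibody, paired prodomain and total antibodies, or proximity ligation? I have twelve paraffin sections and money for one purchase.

I'd buy the cleavage-specific antibody, choosing one against a human p20 or p10 cut end, with paraffin validation and evidence that it ignores the precursor. It's the most direct of the three, though it reports cleavage rather than ongoing activity.

Paired antibodies rely on a missing signal, which epitope masking can mimic, so they're better on blots. ASC/caspase-1 proximity ligation is preferable for asking where inflammasomes assemble, but needs a kit and two working primaries.

I'd spend the sections this way:

1. Use four to compare citrate pH 6 and Tris-EDTA pH 9 retrieval, about 20 minutes each, at two antibody dilutions. Polymer HRP with DAB avoids tonsil autofluorescence.
2. Use two for no-primary and matched IgG controls.
3. Give four to the real staining, including an adjacent section for CD68 if you can borrow some, since macrophages are likely positives.
4. Keep two for repeats.

Before touching the tonsil, try to get paraffin pellets of LPS-primed THP-1 cells with and without nigericin (about 10 µM for 30 to 60 minutes). Both contain precursor, so stronger staining after nigericin is your best evidence of specificity. If they stain equally despite titration, save the sections and borrow an ASC antibody to score specks, reporting those as inflammasome assembly.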